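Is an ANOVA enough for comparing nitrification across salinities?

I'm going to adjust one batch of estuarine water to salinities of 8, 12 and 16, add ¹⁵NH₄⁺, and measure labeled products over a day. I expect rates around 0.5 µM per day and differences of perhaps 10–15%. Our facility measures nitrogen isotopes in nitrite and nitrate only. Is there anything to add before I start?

Add a second set of bottles. Your calculation assumes constant ammonium labeling, and an ANOVA cannot tell slower oxidation from greater dilution by newly released ammonium. In at least one lake, mild acidification produces a 10–15% decrease by your method and none by nitrite isotope dilution. That may or may not carry over to salinity, but it justifies checking.

Ideally you would measure ammonium's ¹⁵N fraction before and after incubation and recalculate with the mean. Your facility rules that out, but your rates are high enough for the alternative.

At every salinity, give one set 1 µM ¹⁵NH₄⁺ with 1 µM unlabeled nitrite, and the other 1 µM ¹⁵NO₂⁻ with 1 µM unlabeled ammonium. Measure concentrations and ¹⁵N fractions of nitrite and nitrate at roughly 0, 5, 17 and 30 hours. Calculate the salinity effect from labeled product in the first set and from dilution of the nitrite label in the second.

The second estimate isn't necessarily the better one. Prepare twice the bottles, report a decrease as supported if both sets show it, and call it unresolved if they differ.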